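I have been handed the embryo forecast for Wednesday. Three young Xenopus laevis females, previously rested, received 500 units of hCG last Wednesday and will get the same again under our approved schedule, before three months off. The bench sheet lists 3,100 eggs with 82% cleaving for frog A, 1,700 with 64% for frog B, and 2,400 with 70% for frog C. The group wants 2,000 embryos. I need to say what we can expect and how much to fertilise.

I have two things to forecast, the eggs and their cleavage. Slow oocyte growth makes me want to mark down the eggs, but the ovary carries all stages at once, and last week's laying should not limit this week's. I'll leave the total at 7,200.

The discount belongs on cleavage. Multiplying each rate by 0.65 gives me about 53% for A, 42% for B and 46% for C. Weighted by clutch size, that is 48%, or roughly 3,450 embryos if we used everything. For 2,000, I need 2,000 / 0.48, so I'll inseminate about 4,200 eggs. Last week's rates would have told me 2,700.

I shouldn't trust any single frog's forecast, given how widely clutches vary. Each gets her own dishes, and I'll score early enough to top up.

I'm surer of the egg total than of the fall in cleavage, which could be smaller. I'll ask to include rested females on the same sperm on Wednesday, and after several cycles I'll use our own ratio of mean second to mean first cleavage.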